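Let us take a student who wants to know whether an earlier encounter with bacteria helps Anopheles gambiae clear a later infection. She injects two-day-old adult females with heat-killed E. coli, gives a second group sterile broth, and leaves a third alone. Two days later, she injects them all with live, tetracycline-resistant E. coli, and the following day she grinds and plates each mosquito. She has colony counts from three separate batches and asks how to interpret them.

Should the killed inoculum worry us? Think about when it causes trouble. If you inject a larva and test the adult, the effect has to last through metamorphosis. Dead E. coli can leave essentially no protection in that design, possibly because the insect disposes of them too soon, although that explanation is unproven. There you would make live bacteria your main treatment and add undegradable beads to investigate persistence.

Now look at the age of her mosquitoes. They were already adults at the first injection, and the challenge came two days later. No metamorphosis intervenes, so her choice is reasonable, and it spares her a lingering first infection.

She should therefore analyze the counts as usual. Multiply colonies by the dilution factor and by the homogenate volume divided by the plated volume. Compare log loads among treatments, with batch as a block, adding one before taking logs if there are zeros. Killed bacteria against broth gives the effect of the bacterial material, and broth against untreated gives the effect of injection. She reports each difference with its confidence interval, whichever way it falls.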